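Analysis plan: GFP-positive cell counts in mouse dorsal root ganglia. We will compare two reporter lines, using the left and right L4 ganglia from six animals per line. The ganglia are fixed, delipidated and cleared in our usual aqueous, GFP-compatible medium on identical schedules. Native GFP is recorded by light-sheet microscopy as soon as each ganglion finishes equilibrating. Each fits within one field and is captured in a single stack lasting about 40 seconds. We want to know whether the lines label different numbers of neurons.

Cell counts can mislead when a cleared sample is imaged for days or scanned repeatedly. GFP then bleaches under the light and fades while waiting at room temperature, so regions recorded late appear more sparsely labeled. Such a schedule would justify adding 1% (w/w) EDTP (Quadrol) to the matching solution, mounting gel and bath.

Here, each ganglion receives one 40-second pass directly after equilibration. There are no later tiles, return visits or days in the chamber over which losses could accumulate. We will therefore keep our usual medium and count directly from the stacks.

1. Choose laser power, exposure and plane spacing on spare ganglia from both lines, so that dim cell bodies are visible and bright ones do not saturate. Hold these settings constant.
2. Acquire the study samples in random order, and code the files to conceal the line.
3. Confirm that each stack contains the whole ganglion and resolves cells throughout its depth. Record any exclusions for tears, bubbles or incomplete clearing before decoding.
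4. Subtract background estimated from unlabeled tissue in the same stack.
5. Segment cell bodies in three dimensions with one set of intensity and size criteria, separating cells that touch.
6. Check the segmentation against manual counts in randomly selected shallow and deep subvolumes. If the criteria need changing, rerun every stack.
7. Average the left and right counts to obtain one value per mouse, since the animal is the independent unit.
8. Decode the files and compare the lines with Welch's t-test. Plot every animal, and report the difference in means with its 95% confidence interval.

No correction for acquisition time will be applied. A difference will be interpreted as a difference between the lines in the number of detectably labeled neurons per ganglion.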